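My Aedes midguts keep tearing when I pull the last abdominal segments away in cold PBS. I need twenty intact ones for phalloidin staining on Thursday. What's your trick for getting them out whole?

The likeliest problem is that the gut is still anchored in the thorax, so the midgut takes all the strain. Cut off the head first, hold the thorax, nick the cuticle on both sides of the second last segment, and draw the tip away slowly with everything submerged.

If they still tear, stop pulling. Cut the abdomen from the thorax, open it along the side with fine forceps or a minuten pin, and peel the cuticle away. This is also the better method for blood-fed guts, though you should open the thorax instead of cutting across it if you need the whole anterior midgut.

A few other things help:

- Use females about 3 to 5 days old, chilled in small batches, because guts soften quickly after death.
- Remove sugar for a few hours, leaving water, so the crop is smaller.
- Check your forceps for hooked tips, and grip only the hindgut or foregut.
- Transfer guts with a cut pipette tip rinsed in BSA so they don't stick.

Fix as you go in 4% methanol-free formaldehyde in PBS for about 30 minutes at room temperature, since methanol ruins phalloidin binding. Trim the tubules and hindgut afterwards, when the tissue is firmer. Practise on five beforehand and set aside 35 to 40 for Thursday.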